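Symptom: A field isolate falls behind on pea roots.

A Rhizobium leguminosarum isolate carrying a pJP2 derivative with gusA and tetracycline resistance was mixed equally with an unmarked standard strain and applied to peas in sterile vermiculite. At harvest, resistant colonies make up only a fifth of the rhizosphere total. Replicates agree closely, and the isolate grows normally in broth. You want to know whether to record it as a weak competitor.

First rule out plasmid loss. Despite their RK2 par genes, these vectors are readily lost by some wild Rhizobium isolates, perhaps a quarter, although that estimate rests on little evidence. Normal growth, tight replicates and stability in a reference strain do not exclude it.

Cells without the plasmid get counted as the standard strain. If a fraction r retains it, an evenly matched isolate shows an index of r/(2−r), or one third at half retention. Even with a separately marked competitor, the index would be r.

1. Grow each marked isolate alone without antibiotic for about 20 generations. Plate nonselectively and patch at least 100 colonies onto tetracycline. Retention is the fraction that grows.
2. Inoculate each alone onto peas and measure retention at your usual harvest time. This is the value that matters, since culture may not predict it. Near 100%, no correction is needed.
3. If there is loss, identify sensitive colonies from the mixture by strain-specific PCR or genomic fingerprinting, and credit them to the right strain. Patching cannot identify them, and competing the isolate against its parent confounds loss with fitness cost.
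4. If typing is unavailable, divide the resistant count by the plant value of r, and only then subtract from the total. The approximate index is [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the corrected final and initial shares.
5. If loss is severe, repeat with a chromosomal marker validated against the parent.
6. Stain nodules. Unstained or patchy nodules on singly inoculated plants warn of loss. In mixtures, assign unstained nodules to your isolate only if the competitor has its own stable stain marker and no other rhizobia are present, which excludes your current design. High occupancy with low rhizosphere counts suggests loss, although colonisation and nodulation can truly differ.

Blame only as much of the decline on loss as your measurements support. An isolate can be both unstable and weak.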